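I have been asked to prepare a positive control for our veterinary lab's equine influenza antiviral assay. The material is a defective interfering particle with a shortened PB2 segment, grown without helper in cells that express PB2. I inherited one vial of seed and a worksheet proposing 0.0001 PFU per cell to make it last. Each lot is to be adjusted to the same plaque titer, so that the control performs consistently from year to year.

A segment whose protein comes from the cell is no longer needed to make a plaque. So I could standardize PFU perfectly while the active ingredient dwindles. At the proposed dilution, particles missing the segment would mostly infect alone and probably multiply, leaving my control perhaps over tenfold weaker. Hemagglutination would not warn me either.

I will try 0.1, 0.01, 0.001 and 0.0001, collecting each at peak plaque titer. For released particles, I need replicate RT-qPCR counts of the deletion junction, divided by the average for segments 5 and 8. If those two stay in step while the ratio slips, I will suspect loss. I will also run RT-PCR on every segment for new deletions.

What defines this control is inhibition, so that will determine my choice, with RNA and titer as cross-checks. I will use non-complementing cells for both the challenge and the plaque readout, and challenge at 0.01 so that differences show.

I know of no evidence for this equine construct, and segment loss is itself an inference. I will repeat the comparison whenever our seed or volume changes.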